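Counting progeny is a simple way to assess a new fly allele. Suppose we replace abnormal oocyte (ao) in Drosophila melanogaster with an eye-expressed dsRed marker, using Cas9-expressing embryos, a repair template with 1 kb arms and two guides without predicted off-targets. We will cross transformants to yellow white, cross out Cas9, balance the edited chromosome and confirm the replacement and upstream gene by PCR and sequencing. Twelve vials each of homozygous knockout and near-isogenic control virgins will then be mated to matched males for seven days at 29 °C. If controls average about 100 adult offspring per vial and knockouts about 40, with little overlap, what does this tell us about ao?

Let's ask what a progeny count relies on. It works for flies that survive, mate and breed under the test conditions, and that differ from their controls mainly at the gene of interest. We have adult homozygous females, near-isogenic controls and matched males. Although 29 °C is stressful, both groups experience it, and 100 offspring per control vial shows that the cross works.

Could Cas9 have made a second mutation that accounts for the deficit? We would need an unpredicted cut that damaged a gene important enough to remove 60% of the offspring, and that lesion would have to remain with the edited chromosome and become homozygous. Balancing can preserve a linked lesion, and twelve vials of the same line wouldn't expose it. Still, with guides lacking predicted off-targets, outcrossing and removal of Cas9, that sequence of events is much less likely than an effect of the gene we deliberately deleted. A rescue transgene would provide formal confirmation.

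The replacement method also assumes that we can remove one gene without harming its neighbour, which matters in a compact genome. Sequencing shows that the replacement is correct and the upstream gene is intact. An effect on its expression remains possible, but we have no sign of one, and an eye-expressed dsRed marker is unlikely to impose such a large reproductive cost.

We can therefore conclude that loss of ao in females reduces their output of adult offspring by about 60% at 29 °C. The gene is needed for normal female reproductive success under these conditions, but is not essential for survival or for producing some offspring. Because we varied the mothers' genotype, the result fits a maternal-effect role. Adult counts alone don't distinguish fewer eggs from failed fertilisation or death during development, so we would count eggs and hatching to locate the loss.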